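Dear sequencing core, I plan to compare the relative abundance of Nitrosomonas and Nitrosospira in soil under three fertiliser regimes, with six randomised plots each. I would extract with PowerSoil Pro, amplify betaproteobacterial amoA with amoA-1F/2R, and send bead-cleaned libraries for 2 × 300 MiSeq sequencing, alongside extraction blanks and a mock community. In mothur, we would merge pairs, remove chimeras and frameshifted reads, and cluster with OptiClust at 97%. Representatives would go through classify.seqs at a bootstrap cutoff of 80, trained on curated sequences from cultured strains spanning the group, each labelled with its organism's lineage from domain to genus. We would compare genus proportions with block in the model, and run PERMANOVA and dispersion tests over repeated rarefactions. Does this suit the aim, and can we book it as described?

If the genus proportions came out wrong despite clean blanks and a good mock community, we would look first at whatever differs between soil organisms and cultured ones. That points to classification. Soil holds uncultured lineages, and a classifier can confidently assign an unfamiliar sequence to its nearest available label. Here, though, the primers target betaproteobacterial amoA, the references span that group, and we ask only for genus. Nitrosomonas is internally diverse, but its separation from Nitrosospira is a much easier problem than naming species. Full lineages give mothur consistent ranks, and the cutoff lets ambiguous representatives remain unclassified.

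Could we lose one genus before classification? The amplicon is about 490 bases, so paired 300-base reads overlap by roughly 110. Poor read ends may cost depth, but both genera give essentially the same length, so merging should not strongly favour either. Frameshift and chimera removal suit a coding gene, and clustering at 97% is very unlikely to join genera whose sequences differ by far more than 3%.

Primer mismatches could escape the mock, and amoA copy number varies somewhat among strains. We are therefore measuring shares of amplified genes, which only approximate shares of cells. With the same method across all plots, these biases are more likely to alter the size of a fertiliser effect than to invent one. Ammonia-oxidising archaea and comammox Nitrospira fall outside the assay, but also outside your question. Nitrosomonas may be scarce in some plots, which would limit precision but would itself be informative.

Finally, plots are the experimental units, block is in the model, and dispersion tests help us distinguish a shift in composition from a change in variability. Repeated rarefaction deals with uneven depth.

None of these risks looks large enough to alter the design. I am fairly confident that it suits a comparison of the two genera's relative abundance across fertiliser regimes, so we can go ahead and book it as described.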